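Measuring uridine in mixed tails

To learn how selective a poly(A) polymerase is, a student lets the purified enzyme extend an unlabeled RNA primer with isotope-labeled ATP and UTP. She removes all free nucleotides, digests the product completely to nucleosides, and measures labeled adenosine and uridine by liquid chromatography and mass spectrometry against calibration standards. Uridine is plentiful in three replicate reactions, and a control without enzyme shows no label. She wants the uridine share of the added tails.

The ordinary calculation is appropriate here. A high uridine reading calls for independently prepared libraries when it comes from tails that were ligated to an adapter, amplified and sequenced, because that route can exaggerate uridine, particularly beside the UTR. This student measured nucleosides released from the RNA itself. No library stands between the product and the signal, so that concern does not apply.

Convert each labeled peak area to moles using its own calibration curve, since the two nucleosides give different detector responses. Then calculate

uridine share = moles of labeled uridine / (moles of labeled uridine + moles of labeled adenosine).

The primer is unlabeled and so drops out of the calculation. The blank control shows that leftover free nucleotides are not supplying the signal. Work out the share for each reaction, and report the mean and standard deviation with the ATP and UTP concentrations used.

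The result can be read as the average composition of the added tails. Digestion discards base order, but her question does not require it.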